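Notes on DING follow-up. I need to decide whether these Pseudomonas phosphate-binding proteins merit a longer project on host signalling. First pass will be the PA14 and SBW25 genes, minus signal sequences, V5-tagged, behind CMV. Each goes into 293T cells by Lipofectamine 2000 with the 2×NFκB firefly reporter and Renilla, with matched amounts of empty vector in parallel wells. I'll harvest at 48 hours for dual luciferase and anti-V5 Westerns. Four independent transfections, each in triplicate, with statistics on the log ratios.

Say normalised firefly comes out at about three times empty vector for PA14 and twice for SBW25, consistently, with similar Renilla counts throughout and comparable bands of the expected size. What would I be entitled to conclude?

I start with what the light measures, which is how much firefly enzyme has accumulated from a κB-driven promoter. A falling Renilla signal could inflate the ratio, but it would have to drop by half to two thirds, and the counts are similar. That also argues against large differences in transfection, survival or general expression.

Could something arriving with the DNA give the signal even if the proteins did nothing? Endotoxin and DNA sensing come to mind, but 293T cells respond poorly to both, and the empty-vector wells receive matched DNA by the same method. I would expect a ratio near one from those sources.

Then I wonder whether making any foreign protein would do this, since empty vector imposes no such load. The familiar route from overexpression to NFκB is overloading the endoplasmic reticulum, which these proteins should avoid without their signal sequences. Cytosolic proteins such as GFP or β-galactosidase usually leave this reporter near baseline. Stoichiometric phosphate binding should also barely dent a replenished, roughly millimolar pool. A normally exported protein could fold imperfectly in the cytosol, and a full-length band doesn't exclude that. Still, stress would have to double or triple the reporter while leaving Renilla unchanged, and nothing here points to it. I see that as a question about mechanism for the next stage.

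I would conclude that intracellular expression of either DING protein reproducibly and modestly raises NFκB reporter activity in 293T cells, about threefold for PA14 and twofold for SBW25. That justifies following up. I wouldn't yet claim a DING-specific mechanism, a link between the strain difference and virulence, or the same effect from protein secreted by bacteria. I would open the next stage with a mutated-κB reporter, an unrelated V5-tagged protein at similar abundance, and an endogenous target such as IL8.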